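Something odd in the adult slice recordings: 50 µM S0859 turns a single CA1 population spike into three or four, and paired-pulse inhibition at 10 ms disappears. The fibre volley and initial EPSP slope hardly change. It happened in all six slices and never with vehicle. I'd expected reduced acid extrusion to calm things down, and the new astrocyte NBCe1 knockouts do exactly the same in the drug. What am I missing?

My best bet is that S0859 is blocking GABA-A receptors. At 50 µM it can abolish postsynaptic GABA-A responses within minutes while sparing glutamatergic currents. Multiple spikes and lost paired-pulse inhibition with an unchanged volley and EPSP slope are just what a GABA-A antagonist produces. The knockout result says astrocytic NBCe1 isn't required, assuming deletion is efficient, but leaves other targets open. S0859 isn't selective for NBCe1 and also inhibits monocarboxylate transporters, so I wouldn't assume acidification is its main effect at 50 µM.

The block is probably off target, but its mechanism and potency in slices are uncertain, so check it. The next possibility is reduced interneuron firing or GABA release, followed by a depolarising shift in the GABA reversal potential. Either could involve neuronal bicarbonate transporters, which your knockout retains.

I'd patch pyramidal cells with a high-chloride, strongly pH-buffered internal, block glutamate receptors, and record evoked IPSCs alongside brief 30 µM isoguvacine puffs through baseline, drug and washout. If both shrink, the effect is postsynaptic. Confirm with puffs in TTX at several voltages, against vehicle rundown: receptor block reduces the slope conductance, whereas altered anion gradients mainly shift the reversal potential. Smaller miniature IPSCs would also support a postsynaptic action. If only the IPSCs shrink, look at release and interneuron excitability. If neither changes, use gramicidin perforated patch to measure the reversal potential, since whole-cell dialysis hides chloride shifts, and check interneuron recruitment and pyramidal excitability with glutamate transmission intact. Put dye in the puffer so a clog can't masquerade as block.

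If the puff response falls, repeat in oxygenated, bicarbonate-free HEPES solution, with its own baseline. Persistence there argues strongly against bicarbonate transport, and rapid block in outside-out patches would be good evidence of direct receptor action.

If you only have fields for now, try 5, 15 and 50 µM, and see whether a low dose of gabazine reproduces the pattern, though that is only suggestive until you match it to the measured block. For the acid extrusion question, rely on knockout versus littermate comparisons with pH measurements. Lowering the S0859 dose helps only if you can show it still blocks pH recovery while sparing IPSCs. Meanwhile, report that S0859 caused multiple spikes, and that GABA-A block and transporter inhibition haven't been distinguished.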